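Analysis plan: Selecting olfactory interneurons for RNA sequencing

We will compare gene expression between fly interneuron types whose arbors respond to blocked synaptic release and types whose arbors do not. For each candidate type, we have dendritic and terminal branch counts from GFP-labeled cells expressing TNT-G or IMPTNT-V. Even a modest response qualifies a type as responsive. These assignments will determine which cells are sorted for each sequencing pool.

IMPTNT-V may retain activity and can slightly change branching, so using it as the sole reference could put responsive types in the unresponsive pool. Because evidence is sparse, we will check every type, imaging matched reporter-only flies (R) alongside IMPTNT-V (I) and TNT-G (T). For each compartment, we will estimate T − R, I − R and T − I with confidence intervals. A type will be labeled unresponsive only if all intervals exclude meaningful changes. Types in which both constructs shift equally from R will remain unassigned, since residual activity and nonspecific effects are both possible.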